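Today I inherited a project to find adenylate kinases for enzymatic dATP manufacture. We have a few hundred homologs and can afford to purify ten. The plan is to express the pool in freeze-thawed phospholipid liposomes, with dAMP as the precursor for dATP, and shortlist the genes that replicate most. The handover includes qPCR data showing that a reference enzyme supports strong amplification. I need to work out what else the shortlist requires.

My ranking is useful only if each gene benefits mainly from its own enzyme. The reference result cannot tell me that. These enzymes make a free nucleotide, and I cannot count on its phosphates to keep it inside. Good homologs could subsidize poor ones in other liposomes, flattening the ranking and wasting purification slots.

I will therefore start with a tighter membrane containing 30 mol% cholesterol. For 10 mg, that means 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol.

Then I need separate batches carrying the reference gene and an inactive mutant. After the final thaw, I will incubate each alone and in an equal mixture, with DNase outside. If specific qPCR shows the mutant gaining more in the mixture, its neighbors are feeding it.

Support for this recipe is limited to a different kinase, so I will run replicates with and without cholesterol and choose on enrichment and DNA recovery. Once premixed templates also enrich, I can screen the homologs.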